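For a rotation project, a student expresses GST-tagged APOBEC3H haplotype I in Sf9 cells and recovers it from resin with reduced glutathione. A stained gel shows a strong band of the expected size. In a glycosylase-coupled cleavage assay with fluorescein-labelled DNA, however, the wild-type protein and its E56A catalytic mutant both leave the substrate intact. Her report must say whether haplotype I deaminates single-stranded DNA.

**Question 1. Can she report that the enzyme is inactive?**

No. This insect-cell fusion can be clearly active while attached to glutathione resin and show nothing once released. Her stained band proves only that protein is present. Because the reason for the loss is unknown, repeating the elution faster or adding RNase may simply give another false negative.

**Question 2. Which experiment should she do next?**

She should use freshly washed beads as the enzyme source, capturing and assaying in one session because even bound protein fades in the refrigerator.

She washes the loaded resin in cold PBS plus 250 mM NaCl, first with 1% Triton X-100 and then without. Skipping elution, she suspends it to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. She immediately pipettes 18 µL per tube through a wide-bore tip, mixing before each transfer. Each tube receives 2 µL of 1 µM labelled oligonucleotide with a single cytosine preceded by thymine. Two hours at 37°C with the beads suspended is a reasonable first incubation. She then pellets them, treats the supernatant with uracil DNA glycosylase followed by alkali, and runs a denaturing gel.

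**Question 3. How should she interpret the new gel?**

She subtracts background and divides product intensity by the sum of product and remaining substrate. Product indicates deamination if it is absent with E56A beads and absent without glycosylase. A uracil-containing oligonucleotide incubated with beads confirms recovery and cleavage. A faint signal calls for more or fresher beads and a parallel tube with RNase A, since RNA can inhibit APOBEC3H.

The loss on elution has not been quantified, so she should also compare matched amounts of beads and eluate from one preparation. Activity confined to the beads would point to elution as the problem. She could then report activity, though not kinetic constants.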